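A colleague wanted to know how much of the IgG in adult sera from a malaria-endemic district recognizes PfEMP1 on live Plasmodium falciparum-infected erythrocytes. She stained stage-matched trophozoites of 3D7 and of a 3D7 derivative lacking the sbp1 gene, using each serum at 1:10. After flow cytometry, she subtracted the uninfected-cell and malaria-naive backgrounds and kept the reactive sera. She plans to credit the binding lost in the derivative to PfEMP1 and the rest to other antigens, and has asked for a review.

Go ahead with the calculation as planned. For each serum, call the corrected parental signal P and the corrected derivative signal T, then report (P − T)/P for PfEMP1 and T/P for other antigens.

This kind of subtraction misleads when the comparison line is a var promoter knock-down. Such a line appears to keep some PfEMP1 on its surface, enough to account for about half of the IgG it binds. It then needs mild trypsin, around 10 µg/mL, before it can serve as a baseline.

Her line, however, lacks SBP1, which is required to deliver PfEMP1 to the erythrocyte surface. There is no partly silenced promoter to worry about, and her cells already provide the baseline that digestion is meant to approximate. An enzyme step is unnecessary.

The stage matching and background corrections are sound. Her write-up should mention that losing SBP1 might affect other surface proteins, which would overstate the PfEMP1 share. It should also describe the remainder as pooled other targets, since this assay cannot assign it to RIFIN or STEVOR.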